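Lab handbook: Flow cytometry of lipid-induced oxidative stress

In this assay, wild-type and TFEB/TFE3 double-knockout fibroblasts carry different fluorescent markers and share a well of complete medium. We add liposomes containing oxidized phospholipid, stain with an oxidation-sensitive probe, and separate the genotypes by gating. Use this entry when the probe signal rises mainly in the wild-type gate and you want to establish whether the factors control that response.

Sharing a well does not guarantee equal delivery. Even in full medium, these knockouts may collect less dextran and gain no measurable cholesterol from cholesterol-bearing liposomes. A quiet knockout gate could simply contain cells that received little lipid. Steps 2 and 4 matter most.

1. Plate the lines separately for a dose and time grid with matched vehicle. Extend the knockout doses upward, since they may need more.
2. Wash, then quantify the phospholipid by mass spectrometry. Load is treated content minus vehicle content, each per milligram of protein. Include early samples, because degradation affects later ones, and image labeled cargo to confirm lysosomal arrival. Albumin uptake and scavenger receptor levels are unreliable substitutes.
3. Give a brief pulse of dextran bearing a pH-insensitive dye, so that acidity does not distort brightness. Use common detector settings that keep wild type on scale and knockouts above background. Dimmer knockouts are expected, but findings vary between labs, so verify this in our stocks.
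4. Select concentrations that give both lines equal loads, ideally at several levels. This requires separate wells. Change concentration before duration, which itself affects the response. Check vehicle toxicity at every dose, and keep the shared well as the equal-dose comparison.
5. Remeasure load on the day of cytometry, since this calibration is reasoned rather than validated. Fit probe signal = genotype + load + genotype × load across the common range. One curve points to delivery, while two support a later role.
6. If no common range exists, record the question as unresolved. Try another delivery route, or load cells before acutely depleting the factors.
7. Look for nuclear entry of the factors and target induction in wild type, because their absence weakens the case. Rescue alone cannot decide it, as it may just restore uptake.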